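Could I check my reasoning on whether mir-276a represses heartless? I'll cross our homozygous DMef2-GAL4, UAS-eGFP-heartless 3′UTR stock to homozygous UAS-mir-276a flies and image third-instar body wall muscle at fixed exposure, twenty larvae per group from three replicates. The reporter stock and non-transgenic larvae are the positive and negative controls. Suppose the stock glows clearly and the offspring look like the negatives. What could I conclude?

My first thought is that the offspring carry one copy each of driver and reporter, whereas the stock carries two. Halving the reporter costs about twofold, and halving GAL4 costs up to roughly another twofold, leaving a quarter to a half of the signal. The added UAS could compete for GAL4, but DMef2-GAL4 is strong, so I expect a few extra binding sites to matter little.

Could that make the larvae look negative? Only if the stock were within a few times the detection limit. A clear glow in these large muscles plausibly means tenfold or more above that limit, so a quarter should remain visible. The stock images will show whether that margin exists. Nor should stable GFP get a head start, because the same driver switches on reporter and microRNA together, days before imaging.

I would therefore conclude that overexpressed mir-276a most likely represses the heartless 3′UTR reporter, since dosage should only dim it. Crossing the stock to an unrelated UAS line would give the right baseline for quoting fold repression. Claiming direct targeting would need a seed-site mutant reporter, and claiming regulation of endogenous heartless would need its expression measured, ideally after loss of the microRNA.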